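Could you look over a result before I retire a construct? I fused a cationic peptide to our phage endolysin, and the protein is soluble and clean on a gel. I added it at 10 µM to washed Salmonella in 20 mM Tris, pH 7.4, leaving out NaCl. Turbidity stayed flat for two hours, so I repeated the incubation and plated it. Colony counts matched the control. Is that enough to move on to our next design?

Keep it for now, because both readouts shared one buffer. A fusion can fail in salt-free Tris at pH 7.4 yet kill by several logs in HEPES at that pH, or in slightly more alkaline Tris.

Split washed cells, about a million CFU/mL, among 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, with matched storage-buffer controls. Incubate at 37°C, then neutralize and plate at 0, 1, 3, 6 and 12 hours. Wherever controls survive, calculate log10(control CFU/treated CFU). Confirm reductions of at least one log in three independent cultures.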